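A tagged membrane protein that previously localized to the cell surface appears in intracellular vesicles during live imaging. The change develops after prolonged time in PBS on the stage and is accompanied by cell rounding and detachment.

This is most likely stress-induced internalization caused by the time in PBS. Standard PBS lacks the calcium and magnesium needed for adhesion, so cells round up, detach and take in surface proteins. Lack of glucose, temperature drift and evaporation make it worse, so don't treat the late images as normal localization.

Repeat with a fresh dish in prewarmed, phenol red-free medium containing the usual serum. For mammalian cells, use 37°C with 5% CO2, or 20 to 25 mM HEPES if you have no gas supply, and keep the dish covered. HBSS with calcium, magnesium and glucose is fine for short sessions. Set up the microscope on a spare dish so your sample doesn't wait.

If it persists, compare the imaged field with an unilluminated area. Damage confined to the imaged field indicates phototoxicity, so reduce power, exposure and frame rate. Changes across the dish point to temperature, pH or evaporation. A sister dish fixed straight from the incubator gives you the baseline.

Should vesicles also appear in healthy, flat cells, they may reflect normal turnover or overexpression. Compare dim and bright cells, and use a surface label followed by a chase to confirm that the protein comes from the plasma membrane.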